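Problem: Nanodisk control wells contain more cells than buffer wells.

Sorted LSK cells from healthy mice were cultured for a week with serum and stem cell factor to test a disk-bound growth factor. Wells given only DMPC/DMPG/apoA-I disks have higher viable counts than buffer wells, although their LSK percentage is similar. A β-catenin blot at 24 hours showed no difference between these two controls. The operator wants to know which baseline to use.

Likely cause: The disks themselves can expand these cultures, by an unknown mechanism. An unchanged β-catenin band does not show that they are inert. Nor should you expect them to inhibit growth, since HDL's reputation for restraining progenitors comes mainly from cholesterol-loaded animals and LDL-stimulated cells.

Action: Keep both controls, and judge the growth factor against the empty disks.

1. Multiply viable cells by the fraction of them that are LSK. A steady percentage in a larger population means more LSK cells.
2. Confirm that empty and loaded disks had the same lipids, lipid and apoA-I doses, and feeding schedule, and that residual detergent was matched throughout.
3. For both total and LSK counts, report empty/buffer as the carrier effect and loaded/empty as the added effect of the factor. Loaded/buffer combines the two.
4. Repeat with independent sorts, using paired comparisons, and titrate empty disks over the whole week.

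Caution: Support for this effect comes from one laboratory, and other media or doses may behave differently. Claims about functional stem cells require transplantation.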